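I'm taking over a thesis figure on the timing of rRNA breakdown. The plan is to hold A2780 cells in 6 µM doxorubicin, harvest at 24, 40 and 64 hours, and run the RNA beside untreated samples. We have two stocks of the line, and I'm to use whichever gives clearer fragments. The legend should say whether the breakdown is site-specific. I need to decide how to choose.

A rushed figure would showcase the stock with crisp bands, call them specific cleavage and write off a smeary stock as a bad prep. That could be exactly backwards. Doxorubicin gives a diffuse spread of rRNA fragments in clean A2780 cells, and Mycoplasma turns it into a few distinct bands.

I'll therefore choose by infection status. Each culture I extract gets a Mycoplasma PCR, with a positive and a negative control in the run. Good-looking untreated RNA won't substitute for that. Together with a smear that strengthens from 24 to 64 hours, it argues against my handling as the cause, but the cells could still be infected.

If both stocks test positive, I'll repeat the time course with never-infected cells, or cure a stock with antibiotics and confirm it negative first. If only one is positive, its traces stay out of the figure. From the clean cultures, I'll describe a growing smear as diffuse drug-induced degradation, and pursue site-specific cutting only if they show sharp bands that appear with treatment.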